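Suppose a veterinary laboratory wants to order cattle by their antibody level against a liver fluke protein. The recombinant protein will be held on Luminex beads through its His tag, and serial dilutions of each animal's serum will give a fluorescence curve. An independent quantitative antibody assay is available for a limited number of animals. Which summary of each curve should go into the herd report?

Compare signal-based scores with EC50 on a small panel before choosing. Assume that net signal follows S = H × f(c/K), where c is serum concentration, H is plateau height, K is EC50 and f rises from zero to one. Halfway occurs at K regardless of H. Signal at a fixed dilution and area under the curve (AUC) both scale with H. Any information carried by height is therefore lost in EC50 alone.

This probably explains why EC50 ranks human plasma poorly against tag-captured SARS-CoV-2 spike, where both signal scores work well. For cattle and fluke protein, it is a reason to check.

Titrate about 20 weak to strong sera in duplicate, including antigen-free beads, and overlay the unscaled curves. Calculate EC50, log(antigen signal / empty-bead signal) at 1/100, and background-subtracted AUC over a common log-dilution range. Exclude poor fits and points suppressed by antibody excess, then find each score's Spearman correlation with the independent assay.

A shared H with sideways shifts, or good agreement from clean fits, justifies EC50. Otherwise, report the signal score that agrees well.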